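Anyone putting a plasmid into Bacillus would assume that a PCR band from its backbone means success. In the production strain WB800, though, leftover vector DNA in the chromosome can supply that band with no plasmid present.

A yeast researcher likewise trusts the vector pESC-LEU when making proteins with a light-sensitive amino acid. Yet it carries a stray transfer RNA gene that reportedly suppresses incorporation, possibly by misreading the intended codon. In each case, supposedly blank material helps write the result.

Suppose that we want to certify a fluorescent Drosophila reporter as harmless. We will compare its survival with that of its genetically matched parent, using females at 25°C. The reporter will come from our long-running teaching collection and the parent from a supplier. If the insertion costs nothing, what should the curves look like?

Overlapping curves require both stocks to be otherwise blank, the very assumption made of the bacterium and the vector. Here the unlisted cargo may be Nora virus, common, inconspicuous and probably life-shortening. In the parent alone, it could make the reporter seem 30–60% longer-lived. In the reporter alone, it could condemn a harmless insertion.

Expect a match only once infection is excluded, and take no comfort from a control median around 50 days. Test aged flies of both stocks by RT-qPCR. Put embryos in 3% bleach for three minutes, rinse twice, and restore bacteria without using untested flies' feces. Unlike stray DNA, a virus can be caught again, so retest before starting and as each cohort ages.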